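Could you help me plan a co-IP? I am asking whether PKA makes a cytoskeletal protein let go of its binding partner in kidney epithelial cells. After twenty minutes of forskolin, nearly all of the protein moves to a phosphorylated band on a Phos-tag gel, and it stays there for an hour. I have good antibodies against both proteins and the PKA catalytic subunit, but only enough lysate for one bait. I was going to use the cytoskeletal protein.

Go ahead with that bait. Pulling down PKA would be necessary if the effect were restricted to a few kinase-bound complexes, which the untouched majority would drown out. Your gel shows that almost the whole pool is modified and stays modified, so any resulting dissociation should be visible in bulk.

Lyse treated and untreated cells at twenty minutes with phosphatase inhibitors. Precipitate the cytoskeletal protein alongside an IgG control, check the inputs, and compare partner recovered per unit of bait. If that falls, test whether inhibiting PKA prevents the drop.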